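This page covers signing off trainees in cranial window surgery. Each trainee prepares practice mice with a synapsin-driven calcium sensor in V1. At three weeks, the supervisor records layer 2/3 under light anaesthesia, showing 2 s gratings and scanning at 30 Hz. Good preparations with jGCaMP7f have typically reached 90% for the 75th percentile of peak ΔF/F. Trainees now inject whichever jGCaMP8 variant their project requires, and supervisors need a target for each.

1. Multiply 90% by 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s, giving roughly 35%, 75% and 170%. The old target would fail good jGCaMP8f surgery.
2. Do not scale by single-spike figures. All three exceed jGCaMP7f there, but 30 Hz scanning misses fleeting peaks, and quick decay probably limits build-up.
3. Set pass limits from experienced surgeons' mice carrying the same variant, because these targets are only approximate centres.
4. Keep the analysis fixed, and remeasure after changing stimulus or scan rate, since the multipliers depend on both.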